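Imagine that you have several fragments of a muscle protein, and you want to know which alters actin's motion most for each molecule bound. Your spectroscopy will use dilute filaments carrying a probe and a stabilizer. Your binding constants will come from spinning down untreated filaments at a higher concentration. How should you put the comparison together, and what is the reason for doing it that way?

Binding constants fitted under one set of conditions do not always hold under another. One fragment of cardiac myosin-binding protein C reaches only about half its predicted occupancy on dilute, labeled, stabilized actin. A longer one matches its prediction over its working range. Trust both predictions, and you halve the first fragment's apparent effect per molecule.

How well do we understand this? The mismatch is established for that one fragment, but its cause is unknown. Perhaps binding is more complicated than a simple saturation curve. Perhaps the probe or the stabilizer, phalloidin, weakens binding to dilute actin, though limited evidence suggests neither matters at the higher concentration. Whether your protein does the same is something you must check.

Fortunately, you can act without the explanation. Spin down every fragment at the spectroscopy's actin concentration, with its probe, stabilizer, buffer and temperature. Scale up the volume to get a measurable pellet, cover the whole titration, and count molecules bound per protomer. Plot your response against that count, and extrapolate only where it confirms the prediction.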